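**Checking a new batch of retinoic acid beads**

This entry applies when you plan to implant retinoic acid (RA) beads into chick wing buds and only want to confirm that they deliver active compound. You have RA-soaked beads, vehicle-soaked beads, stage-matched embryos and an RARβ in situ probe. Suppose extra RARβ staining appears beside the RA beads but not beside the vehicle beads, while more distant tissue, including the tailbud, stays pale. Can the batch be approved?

Approve the batch on the RARβ result, after the routine checks below.

RARβ misleads when weak staining is taken to mean that a tissue has no RA signalling. In the late chick tailbud it is faint even though signalling is active: another target, Crabp2, stains clearly there and is reduced by blockade in most specimens. Anyone mapping that tissue should use Crabp2. Your conclusion, however, rests on a gain of staining against a vehicle control, and requires no interpretation of the pale areas.

1. **Confirm that the embryos were matched.** Stage, bead position and incubation time should be comparable, because normal expression varies with age and location. The compound on the bead should be the only systematic difference.

2. **Confirm that both groups were stained in parallel.** They should share the probe batch and development time, since longer development alone can darken a specimen.

3. **Compare the tissue immediately around each kind of bead.** Extra RARβ beside RA beads shows a target gene responding. The lack of an increase beside vehicle beads shows that the surgery, the solvent and the bead itself do not account for it.

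4. **Leave the pale tailbud out of the assessment.** Its signalling status has no bearing on whether a bead in the wing released active RA. Do not describe it as inactive in your notebook.

5. **Record the outcome as delivery of active compound.** Photograph both groups with the same settings so that others can see the comparison. Give no estimate of tissue concentration, because an in situ stain does not measure it.

6. **Proceed with the planned implants.** A second probe or an antagonist culture is unnecessary, since the controlled positive result has answered the question. Sign off the beads and start the experiment.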